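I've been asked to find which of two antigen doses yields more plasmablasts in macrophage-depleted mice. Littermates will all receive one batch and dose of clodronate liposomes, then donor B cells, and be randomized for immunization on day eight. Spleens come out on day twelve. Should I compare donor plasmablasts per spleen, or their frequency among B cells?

A depleting agent upstream of a cell count makes me pause, because unintended effects get charged to the intended target. Capsaicin, used to silence sensory nerves, also suppresses nitric oxide from vessel linings, exaggerating the nerves' role in dilation. Clodronate can likewise shrink the whole splenic B cell pool and mimic failed priming. Nobody knows why, and reports conflict, so anyone comparing treated with untreated mice should check total B cells.

But that error needs groups that differ in clodronate exposure, and mine don't. Randomization gives both the same starting pool on average, however depleted, and I'm attributing nothing to macrophages. I'll count donor plasmablasts per spleen with beads and compare the two antigen doses directly.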